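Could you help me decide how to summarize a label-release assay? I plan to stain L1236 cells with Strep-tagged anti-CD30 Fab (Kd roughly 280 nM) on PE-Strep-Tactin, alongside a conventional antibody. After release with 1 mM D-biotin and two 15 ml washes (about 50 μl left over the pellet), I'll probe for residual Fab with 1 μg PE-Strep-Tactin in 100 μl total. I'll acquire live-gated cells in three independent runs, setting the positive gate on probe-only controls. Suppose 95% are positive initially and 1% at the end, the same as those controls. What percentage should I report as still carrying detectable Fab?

Let's check whether our final probe could see Fab if it were there. Biotin releases the stain, but any carried over will also block fresh Strep-Tactin. If we pellet the cells out of the release buffer first, each 15 ml wash dilutes the remaining 50 μl about 300-fold. That takes 1 mM to roughly 3 μM and then 11 nM, leaving about 0.6 pmol. Our 1 μg of probe provides roughly 10 pmol of sites or more, depending on how the conjugate's mass is specified. Biotin would occupy only around 5% at most, so the probe remains usable. We should keep that initial spin, because topping up a millilitre of release buffer as the first wash would leave about twenty times more.

Next we ask whether the washes remove Fab. At a Kd near 280 nM, a typical association rate implies monomer dissociation over seconds to minutes, somewhat slower in the cold. Two large washes should allow that and leave too little free Fab for appreciable rebinding. This is the release we want to measure.

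Could staining or handling make CD30 disappear instead? It can be shed or internalized, but this would have to affect nearly all the labelled receptor to explain the result, which is unlikely in a short, cold procedure. Internalized PE would also remain fluorescent. Our conventional antibody can confirm that surface CD30 persists on a released aliquot.

We should report 0% above background, meaning no detectable residual surface Fab. The final 1% is what the gate admits in cells that never received Fab, so it isn't evidence of a retaining subpopulation. We can show the raw values alongside it: 95% initially, 1% after release and reprobing, and 1% in probe-only controls. That supports removal to the assay's detection limit, without claiming that every Fab molecule is gone.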